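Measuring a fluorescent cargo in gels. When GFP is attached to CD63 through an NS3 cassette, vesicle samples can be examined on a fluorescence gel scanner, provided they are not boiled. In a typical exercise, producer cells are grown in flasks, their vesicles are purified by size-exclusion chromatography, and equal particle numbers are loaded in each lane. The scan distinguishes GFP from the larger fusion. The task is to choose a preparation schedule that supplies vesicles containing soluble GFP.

The balance between the two bands is essentially settled by the time the vesicles are isolated. Changing the column or detector gives no reason to expect otherwise. A schedule that suppresses NS3 with asunaprevir and relies on warming the collected fractions therefore delivers mainly fusion, even after three days.

The producer cells should instead be grown without the drug. Cutting is apparently slow relative to sorting, so some GFP travels into budding vesicles on its anchor and is freed there. Collect the medium after 48 hours, run the column cold, and analyze or freeze the fractions promptly.

Use vesicles from a culture given 3 µM asunaprevir to locate the fusion, and vesicles from cells making unanchored GFP to measure background loading. The cleaved fraction is the free band intensity divided by the summed intensities of both bands. Compare free GFP per particle too. Establish enclosure by protease protection, using an immunoblot of the cargo and confirming digestion in detergent, because folded GFP resists proteases.

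This behavior is documented only for Cre, so verify it by scanning an aliquot before and after warming.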